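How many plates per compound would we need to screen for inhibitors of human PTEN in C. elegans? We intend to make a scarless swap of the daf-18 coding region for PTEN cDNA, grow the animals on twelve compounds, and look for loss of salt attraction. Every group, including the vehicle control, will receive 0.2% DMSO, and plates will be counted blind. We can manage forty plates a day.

Solvent effects on behavior would be most people's first question, but your matched DMSO takes care of that comparison.

Replication depends on the size of the signal, and yours relies on a transplanted gene working before you inhibit it. Sitting in the right locus doesn't ensure that a foreign sequence supplies enough activity. If the baseline is already at the floor, no number of replicates will reveal a fall.

A scarless swap leaves PTEN between the daf-18 promoter and 3′ UTR. A nearly identical allele with a residual loxP site makes the full transcript but leaves animals avoiding salt like a null, perhaps for lack of protein, so expect the same of yours. Your vehicle group would have no attraction to lose, so even a good inhibitor would look inert.

Build the single-copy version that does rescue: daf-18 promoter, GFP::T2A, PTEN with a stop codon, unc-54 3′ UTR, then the selection cassette, left in place. Don't change only the UTR, because its contribution hasn't been separated from the rest.

Then run a same-day pilot with that strain, wild type and a matched null, all in vehicle. Form gradients overnight from a 50 mM NaCl plug and give 100–200 adults per plate 40 minutes. Score (A−B)/(A+B) from the counts in the salt and control zones, treating each plate as one replicate. Rescue may be partial, so confirm that the gap above the null comfortably exceeds plate scatter, and calculate your plate number from those two quantities.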